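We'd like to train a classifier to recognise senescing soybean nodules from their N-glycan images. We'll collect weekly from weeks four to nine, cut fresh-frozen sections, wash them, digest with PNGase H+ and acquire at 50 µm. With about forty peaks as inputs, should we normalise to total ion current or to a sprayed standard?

Either choice assumes that the intended molecules make it through your wet steps and get released. If they are rinsed away or shut off from the enzyme, rescaling just rescales background. Frozen nodule sections can return no N-glycans, probably through such loss or masking of unfixed glycoproteins. Your classifier might then learn hexose oligomers and matrix peaks, which you would mistake for ageing glycosylation.

Settle the preparation first, with formalin fixation and paraffin embedding as the default. Give each harvest 24 hours in 10% formalin, embed it, and mount 7 µm sections of all ages together. Follow dewaxing and rehydration with 30 minutes of citraconic steam near pH 3, then dry with no water exchange so that the enzyme has its acid conditions. Not every lab sees the frozen failure, so check both preparations at week four. Compare normalisations only once you have on-tissue xylosylated and core-fucosylated glycans.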